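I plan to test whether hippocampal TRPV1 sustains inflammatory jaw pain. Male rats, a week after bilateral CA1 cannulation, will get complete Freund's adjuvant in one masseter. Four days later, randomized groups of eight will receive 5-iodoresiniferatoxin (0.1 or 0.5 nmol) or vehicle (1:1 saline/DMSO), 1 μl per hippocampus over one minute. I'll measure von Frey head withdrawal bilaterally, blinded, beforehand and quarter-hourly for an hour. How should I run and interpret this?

I'll begin with what reaches the tissue. Half-strength DMSO is about 7 M, and a microlitre initially spreads roughly a millimetre or two, so some local disturbance is plausible. Could that make a rat generally unresponsive? The total is only about a milligram of DMSO, far below a systemically sedating amount, and head withdrawal relies mainly on brainstem circuits. The vehicle group also shares the solvent, infusion pressure and repeated testing. A false result would therefore need substantial impairment from the drug itself, which seems unlikely with at most 1 nmol per rat. I wouldn't use the opposite masseter to judge this, though, because unilateral inflammation can sensitize both sides, making bilateral relief reasonable.

Next I'll compare concentration with potency. The infusates are 100 and 500 μM. Dilution into roughly 50 μl of tissue leaves a nominal 2–10 μM, against nanomolar affinity. Much of this very lipophilic compound will partition into membranes, lowering its free concentration and favouring local retention over the hour. Still, both doses could saturate nearby receptors, so equal effects would not count against TRPV1, while an effect confined to the higher dose would be less persuasive about selectivity.

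I would run the comparison as planned, recording thresholds before adjuvant and confirming hypersensitivity on day four. I'd leave the injectors in place for about a minute, note alertness and movement, and verify placement afterwards. Then I'd compare each side's time course with vehicle. A return towards pre-inflammation thresholds in normally behaving rats would support a contribution of hippocampal TRPV1 to maintaining hypersensitivity. Thresholds well above the original baseline, or sluggishness, would suggest general suppression instead. An uninflamed group given the higher dose would be needed for the further claim that the drug acts only during inflammation.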